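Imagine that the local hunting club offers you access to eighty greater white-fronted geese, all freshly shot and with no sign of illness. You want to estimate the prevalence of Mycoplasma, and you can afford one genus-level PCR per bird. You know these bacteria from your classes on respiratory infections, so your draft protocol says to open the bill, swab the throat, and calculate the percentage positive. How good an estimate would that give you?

It would be far too low. In hunted white-fronts, the same PCR finds Mycoplasma in most birds at the cloaca and in almost none at the throat. You could run every reaction perfectly and still tell the club that something most of their geese carry is a rarity. Eight hundred throats would only give you a narrower interval around the wrong answer.

So turn the bird around. Take one cloacal swab, extract the DNA, and run your genus-specific 16S rRNA PCR with positive and negative controls. Divide the positive birds by the number tested and call that detected carriage, because a negative swab does not prove a bird is clear. Paying for throat swabs as well would buy you few extra carriers, if any.

Would this carry over to live geese, greylags, or another region or season? Perhaps, and there you would check by swabbing both sites in your first 15–20 birds, dropping the throat only if the cloaca found carriers and the throat added next to nothing. For the club's white-fronts, spend your eighty reactions on cloacal swabs.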